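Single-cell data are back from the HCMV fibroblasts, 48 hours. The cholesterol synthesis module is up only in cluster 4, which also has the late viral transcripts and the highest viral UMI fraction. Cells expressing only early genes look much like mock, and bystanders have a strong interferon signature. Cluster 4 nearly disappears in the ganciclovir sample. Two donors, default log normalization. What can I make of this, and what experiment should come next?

Your best working model is that cholesterol synthesis genes rise in cells that reach the late phase. However, those cells also carry the most viral RNA, and ganciclovir removes them, so it cannot separate DNA replication, late gene expression and the sheer amount of viral expression. Cells already high in this module might also simply progress faster.

Check the existing data first:

- Renormalize using host counts only and match host depth, because abundant viral UMIs distort default normalization.
- Recluster without viral genes and compare pseudobulk counts within each donor. Two donors show consistency but support little statistical inference.
- Compare cluster 4 directly with mock, since interferon suppresses sterol synthesis and bystanders would exaggerate the difference.

If it holds, infect at an MOI of about 3 to minimize bystanders, with mock and infected cells each given vehicle, ganciclovir or letermovir. Collect at 24, 48 and 72 hours in three independent infections, keeping serum and confluence matched. Measure HMGCR, HMGCS1, SQLE and LDLR by RT-qPCR, alongside viral DNA, pp28 and SREBP2 cleavage.

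Letermovir blocks packaging but spares DNA synthesis and late proteins. Loss with ganciclovir alone therefore implicates replication, a late product or possibly total viral expression, since fewer templates yield less RNA. Before claiming that replication is required, test a nonreplicating mutant that still transcribes abundantly, if available, comparing total viral RNA across conditions by sequencing with spike-ins. Loss with both drugs suggests packaging or later events. If neither blocks induction, reconsider an early trigger. If the bulk signal is weak, pair HMGCS1 RNA FISH with pp28 staining. Confirm increased synthesis with labeled acetate before claiming a change in flux.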